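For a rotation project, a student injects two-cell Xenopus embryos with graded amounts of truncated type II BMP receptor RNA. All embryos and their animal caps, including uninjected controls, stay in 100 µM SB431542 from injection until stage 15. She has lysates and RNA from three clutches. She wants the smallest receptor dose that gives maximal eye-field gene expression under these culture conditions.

**1. What is the usual approach, and when is it flawed?**

One normally raises the dose until the markers level off. This misleads when the outcome is credited to BMP alone, because the receptor can shut down Activin/Nodal–Smad2 signaling at doses that only weaken BMP, and blocking both favors retina. In that setting, one titrates against phospho-Smad1/5/8 and phospho-Smad2, treats any fall in Smad2 beyond control variation as the limit, and accepts that a selective dose may not exist.

**2. Does that flaw affect this student?**

It does not. Every sample, including the control, sits in SB431542, so Activin/Nodal signaling is already inhibited across the series. Extra receptor has essentially no Smad2 activity left to remove. She is asking which dose works best against that background, and an ordinary dose-response curve answers her question.

**3. How should she proceed, and what can she report?**

She should first measure rax, pax6 and epidermal keratin by qPCR, normalizing to a stable reference gene. Keratin should decline as BMP signaling falls. Next she should blot for phospho-Smad1/5/8, total Smad1 and a loading control, confirming that total Smad1 is constant. Remaining BMP activity is the phospho-Smad/loading ratio at each dose divided by that ratio in uninjected siblings. She then plots each clutch against dose and picks the lowest amount on the expression plateau that leaves caps healthy. Laboratories have obtained differing results with these treatments, so she should check that her clutches agree.

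She can report this as the best dose for eye-field expression in SB431542-treated caps. Showing that they form retina would take grafts. The recipe also may not transfer, because maintained dual blockade can suppress eye-field genes in adherent human embryonic stem cells. Any other system calls for a comparison with and without Activin/Nodal inhibition.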